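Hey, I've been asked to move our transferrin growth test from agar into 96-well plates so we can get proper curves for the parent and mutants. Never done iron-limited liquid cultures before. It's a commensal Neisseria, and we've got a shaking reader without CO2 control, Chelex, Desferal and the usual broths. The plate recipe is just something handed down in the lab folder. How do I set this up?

Start with the broth version of your plate recipe plus Desferal, keeping Chelex in reserve because it also strips magnesium and calcium.

1. Add 5 to 10 mM fresh bicarbonate and check that the parent grows in iron-replete wells without CO2.
2. Titrate Desferal from 5 to 100 µM, choosing doses where transferrin rescues the parent but not a receptor-null mutant. Merely stopping background growth may still let cells use iron released from transferrin. Try 2 to 5 µM human transferrin, about 30% saturated.
3. Prestarve for two to three hours, then inoculate 150 µl at OD600 0.02.
4. Include no-transferrin, iron-replete and sterile wells in triplicate, plus the receptor mutant. Without one, receptor dependence is unverified.
5. Shake at 37 °C, reading every 15 minutes for 20 hours, with water in the edge wells.

Compare mutants at two accepted doses, since strong chelation can make accessory genes look essential. If clumping spoils the curves, confirm with resuspended endpoint ODs.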